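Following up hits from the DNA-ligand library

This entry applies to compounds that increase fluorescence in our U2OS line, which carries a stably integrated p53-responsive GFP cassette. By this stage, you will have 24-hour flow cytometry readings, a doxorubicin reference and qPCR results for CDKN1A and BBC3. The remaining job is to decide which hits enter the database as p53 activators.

1. Repeat both measurements in matched p53-knockout and parental cells. Nucleosome-loosening intercalators can trigger integrated reporters without p53, and at least one likewise induces native targets, so agreement is insufficient.
2. Replace doxorubicin, which also evicts histones, with etoposide. It damages DNA while sparing nucleosomes, so only parental cells should gain GFP.
3. Register a hit as p53-dependent only if knockout abolishes induction, because any surviving response has another driver.
4. Check every new cell line this way, since reports from other laboratories are mixed and the effect may not be universal.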